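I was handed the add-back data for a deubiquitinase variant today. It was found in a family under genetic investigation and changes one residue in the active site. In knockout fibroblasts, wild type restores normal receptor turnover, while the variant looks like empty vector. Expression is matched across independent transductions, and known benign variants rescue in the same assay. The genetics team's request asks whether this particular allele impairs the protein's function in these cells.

I first need to settle which claim the data must carry. An active-site variant that fails to rescue would make me pause if I were trying to show that receptor turnover requires ubiquitin cleavage. The substitution could also change conformation or partner binding, and matched expression would not exclude that. For such a claim, I would want the enzyme disabled by independent routes in different domains.

The request, though, concerns this allele. I am not using it as a stand-in for pure loss of catalysis. Whether it spoils cleavage, binding or both, every one of those effects belongs to the allele and counts toward the answer. An engineered mutant elsewhere in the protein could rescue or fail without changing what the family's variant does.

The standard comparison is therefore the right one. I will scale turnover within each experiment as (variant − empty vector) / (wild type − empty vector), summarize it across transductions with a confidence interval, and plot the benign controls alongside. My report will say that the variant impairs function in this assay despite normal expression.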